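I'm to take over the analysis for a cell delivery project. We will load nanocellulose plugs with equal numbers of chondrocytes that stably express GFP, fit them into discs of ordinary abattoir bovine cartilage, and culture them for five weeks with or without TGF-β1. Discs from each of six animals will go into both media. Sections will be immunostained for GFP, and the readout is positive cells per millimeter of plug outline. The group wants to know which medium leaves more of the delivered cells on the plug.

Does the state of the cartilage change how I read these numbers? It matters when an implant starts empty and its cell count is taken as recruitment from the tissue. There, untreated discs can show more surface erosion along with more implant cells. Labs get differing results on that, so in a recruitment experiment I would check by scoring both.

Here, though, I'm counting only GFP-positive cells, and those are the ones we loaded or their descendants. Anything coming out of the explant is unlabeled, whichever route it takes, and cannot enter my total. If TGF-β1 changes how well the loaded cells stay, survive or divide, that is part of the effect we want to measure. An erosion score isn't needed to answer this question.

I'll code the slides, count at matched section depths, and average the sections for each disc. Then I'll average discs within each animal and medium and compare the media as paired values. I'll report the difference in labeled cells per millimeter, with its confidence interval, and choose the medium from that.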